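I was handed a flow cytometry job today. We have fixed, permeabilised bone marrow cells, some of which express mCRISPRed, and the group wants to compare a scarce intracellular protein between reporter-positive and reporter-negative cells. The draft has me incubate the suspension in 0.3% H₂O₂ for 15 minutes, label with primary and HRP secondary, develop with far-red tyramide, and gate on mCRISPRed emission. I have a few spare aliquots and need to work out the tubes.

The peroxide comes before a gate that depends on native fluorescence. That dose can black out LSSmScarlet proteins, and even with mCRISPRed I should allow for losing about half the signal. Dim expressers would slide into my negative gate and distort both groups. Evidence for fixed suspensions is thin, so I need my own check.

My first choice is a far-red fluorescent secondary with no peroxide anywhere. If the target is too faint, I'll try brief tyramide development without the block, remembering that its buffer also contains peroxide at a dose not known to be safe. A tube with tyramide but no HRP conjugate will reveal endogenous activity, which is likely in marrow. If blocking proves essential, I'll gate using a validated antibody against mCRISPRed, raised in a different species from the other primary.

I can't revisit individual cells on a cytometer, so I'll run matched untreated, buffer-only and fully processed aliquots at identical settings. Retention is processed divided by untreated intensity, each with reporter-negative background subtracted. The percentage of positive cells must hold too.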